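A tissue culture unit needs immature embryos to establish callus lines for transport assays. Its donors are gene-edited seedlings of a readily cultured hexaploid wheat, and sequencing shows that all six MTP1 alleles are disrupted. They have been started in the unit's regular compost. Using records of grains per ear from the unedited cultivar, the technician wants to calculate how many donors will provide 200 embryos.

Embryo number equals donors × florets per donor × the fraction setting grain. Borrowing that fraction from unedited wheat assumes that the flowers receive similar amounts of zinc.

Roots take up zinc, nodes retain the excess using MTP1, and the remainder travels onward. Remove that storage and floral zinc roughly triples in regular compost, disabling both sexes. The fraction becomes zero, whatever the donor number or pollen source. Since halving soil zinc does not restore selfing, the input must be reduced drastically.

It follows that both the medium and the feed must change. Wash seedling roots bare, replant in a 1:1 sand and perlite mix, and provide balanced nutrients containing 0.005 µM ZnSO₄ three times each week throughout growth. Raise unedited plants alongside.

The evidence comes from chemically induced mutants of a single cultivar, so this edited background needs checking. Confirm that pollen stains black with iodine just before anthesis, then count usable embryos on the first donors. Divide 200 by the mean per donor and round up.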